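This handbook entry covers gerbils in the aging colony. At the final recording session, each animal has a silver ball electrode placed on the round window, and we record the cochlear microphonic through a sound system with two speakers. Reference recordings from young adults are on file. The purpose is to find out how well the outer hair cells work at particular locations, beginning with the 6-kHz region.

Currents from a tone's peak region largely cancel at the round window, whereas more basal currents add.

1. Put a 55 dB SPL suppressor at 6 kHz, because its frequency selects the place tested.
2. Put a 30 dB SPL probe near 2.9 kHz, so those cells respond nearly in phase.
3. Isolate their contribution by subtracting complex probe-frequency amplitudes: probe alone minus both tones.
4. Pilot close spacing too, because gerbil values need checking. In chinchillas, expect residuals roughly 8 dB below the probe-alone response with octave spacing, versus 18 dB with close spacing at 4 kHz.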